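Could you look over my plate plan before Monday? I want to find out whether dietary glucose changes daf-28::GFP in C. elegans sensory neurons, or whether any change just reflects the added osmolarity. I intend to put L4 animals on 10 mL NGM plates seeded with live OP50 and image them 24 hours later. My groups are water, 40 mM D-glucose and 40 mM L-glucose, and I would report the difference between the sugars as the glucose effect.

Your plan needs a fourth group, 40 mM sorbitol, from the first run. L-glucose tests whether metabolism is required, but it is as chemically reactive as D-glucose and can itself lower a neuronal insulin reporter. Your subtraction would erase whatever the two share. Sorbitol supplies the solute load without being a reducing sugar.

1. Spread 400 µL of water or 1 M stock per plate, and dry for a day before seeding.
2. Image the water (W), sorbitol (S), L-glucose (L) and D-glucose (D) groups in parallel.
3. Split the change in means as D − W = (S − W) + (L − S) + (D − L). Assuming additivity, these terms are the osmotic, shared nonosmotic and D-specific parts. Give each a confidence interval, and also compare D directly with S.

If all three solutes act alike, osmolarity is likely. If both glucoses differ from an inactive sorbitol, favor a glucose effect independent of metabolism. If only D-glucose acts, suspect metabolism or stereospecific recognition. Finally, repeat all four groups on killed OP50, because live bacteria can consume D-glucose and sorbitol.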